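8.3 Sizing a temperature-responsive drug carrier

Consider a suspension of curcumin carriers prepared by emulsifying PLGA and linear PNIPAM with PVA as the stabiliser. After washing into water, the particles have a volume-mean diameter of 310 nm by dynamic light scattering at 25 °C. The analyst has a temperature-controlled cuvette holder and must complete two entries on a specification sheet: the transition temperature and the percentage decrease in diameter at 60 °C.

A single gradual scan seems to supply both entries, but it assumes that each temperature has one size. In uncrosslinked blends, the speed of heating through roughly 32–35 °C sets the hot size, which then persists in water. Particles capable of halving their diameter may lose less than a tenth when warmed slowly.

The decrease is therefore measured with a jump. Read five times at 25 °C, heat without pausing to 60 °C at about 10 °C/min or faster, allow 30 seconds or until stable, and read five times again. Verify recovery on cooling through three to five cycles. Quote 100 × (1 − hot diameter/cold diameter) alongside the actual rate, weighting, medium and elapsed time.

The transition is found separately, using single degrees from 30 to 36 °C, followed by 38, 40 and 60 °C. A larger final diameter is expected.

In saline, hot PNIPAM can aggregate for hours. The behaviour of PVA-stabilised blends there is not established, so such samples should be read promptly and compared with water.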